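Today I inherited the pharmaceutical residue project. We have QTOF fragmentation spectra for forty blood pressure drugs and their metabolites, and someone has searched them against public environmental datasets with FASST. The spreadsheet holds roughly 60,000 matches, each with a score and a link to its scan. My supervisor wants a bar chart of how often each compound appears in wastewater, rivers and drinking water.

Filtering the score column is tempting, but it describes stripped-down spectra that may omit conflicting fragments. Most matches might fail on the complete scans, and checking a handful wouldn't tell me which.

So every row gets a new score before I chart anything. I need to download each raw scan, exclude those unavailable, and match peaks one-to-one within 0.02 Da. The cosine is the summed products of matched intensities divided by √(Σa² × Σb²), taken over all intensities in both spectra. Only rows exceeding 0.7 with three or more matched ions go into the bars.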